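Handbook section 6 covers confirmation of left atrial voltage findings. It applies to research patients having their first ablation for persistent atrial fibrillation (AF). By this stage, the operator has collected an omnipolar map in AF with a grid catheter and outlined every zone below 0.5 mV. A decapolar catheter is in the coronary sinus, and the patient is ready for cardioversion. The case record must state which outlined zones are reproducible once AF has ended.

Remap at both 600 ms and 250 ms before ablating. Slow pacing alone misses tissue whose voltage falls at rates approaching AF, and most zones it appears to disprove can be expected to return with fast pacing.

1. Collect the 600 ms bipolar map first, because rapid pacing can restart AF.
2. Repeat at 250 ms with the catheter, settings, pacing site and point density unchanged, so that only rate differs.
3. Keep only beats with 1:1 atrial capture, and pause for hypotension. If 250 ms is unsustainable, record the fastest tolerated interval and analyse that patient separately, since zones may stay hidden.
4. Pair points within 3 mm along the surface and use 0.5 mV throughout, so that the maps are comparable.
5. Record AF zones as fixed (low at 600 ms), functional (low only at 250 ms) or unconfirmed (normal at both). Without a fast map, zones normal at 600 ms are indeterminate, because rate was never tested.
6. Report each class and (fixed + functional) / all AF zones assessed at both rates. This measures reproducibility, which neither proves fibrosis nor justifies ablation.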